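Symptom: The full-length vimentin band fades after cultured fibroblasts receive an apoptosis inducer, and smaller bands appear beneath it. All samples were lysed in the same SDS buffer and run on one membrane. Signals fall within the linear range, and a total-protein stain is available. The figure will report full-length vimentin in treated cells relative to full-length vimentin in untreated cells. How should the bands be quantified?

Remedy: Use ordinary densitometry. Calibration against an antibody-independent measurement matters when different forms are compared, because an antibody can detect a protein and its fragments unequally even when all retain the epitope. This figure compares the full-length form with itself, so its signal per molecule cancels in the ratio.

Subtract background from each full-length band, divide by that lane's total-protein signal, and divide again by the mean normalized value for untreated cells. Report the result as relative full-length vimentin, with the variation among biological replicates.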